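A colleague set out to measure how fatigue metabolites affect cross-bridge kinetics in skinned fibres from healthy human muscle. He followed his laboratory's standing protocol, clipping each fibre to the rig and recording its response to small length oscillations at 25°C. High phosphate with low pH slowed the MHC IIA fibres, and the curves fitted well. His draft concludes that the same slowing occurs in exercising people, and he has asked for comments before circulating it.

Both MHC IIA and MHC I fibres can tolerate roughly three minutes of full activation at 37°C, so the customary cooling is avoidable. It matters here because this slowing can become quickening at body temperature.

He should repeat at 37°C with glutaraldehyde-fixed ends, one preliminary activation at 15°C and oscillations of 0.05% of length. Fast-fibre fragility appears protocol-dependent, and about one spare per twenty should cover exclusions. That estimate has little independent confirmation, so he should tally, by type, the fibres losing over 10% tension.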